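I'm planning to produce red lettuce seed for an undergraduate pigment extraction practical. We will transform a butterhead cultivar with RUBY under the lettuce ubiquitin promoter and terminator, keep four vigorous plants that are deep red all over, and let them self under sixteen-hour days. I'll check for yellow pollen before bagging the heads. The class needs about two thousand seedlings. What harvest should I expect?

Most people would worry about the colour being silenced, but that is chiefly a problem of 35S in lettuce, and your promoter gives stable expression.

I'm more concerned that your only evidence of a working process will be how its early stages look. When success takes several steps, seeing one of them leaves the others untested, and failures get counted as successes. Microbiologists meet this with Pseudomonas colonies that clear milk agar and so seem able to feed themselves on protein. Some make the enzyme that clears the plate, yet depend on neighbours for a second enzyme needed for growth.

Yellow pollen is your cleared plate. It shows that grains are made, and leaves open whether they can fertilise anything. If you allow the normal thousand seeds per plant, you will timetable a class that you cannot supply.

Uniformly deep red plants with your cassette set about 0–50 selfed seeds each, however well they grow, and male sterility is the likely reason. Expect a couple of hundred at best, and possibly none. For a class, I would switch to the Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator, whose pink plants usually set seed. If you need the strong colour, sow wild type in succession and wipe its pollen onto the red plants' stigmas from the first flower. Harvest tagged heads about two weeks later, and redesign the practical around tens of seedlings per line.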